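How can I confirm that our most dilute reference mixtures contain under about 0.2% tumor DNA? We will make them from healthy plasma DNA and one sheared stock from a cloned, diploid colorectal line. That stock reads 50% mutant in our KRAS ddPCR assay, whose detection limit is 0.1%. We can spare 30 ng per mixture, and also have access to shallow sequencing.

Sampling error is the obvious concern, but 30 ng holds about 9,000 copies, giving around nine mutants at your threshold.

Inferring a total from one locus can fail when the source contains DNA that the assay doesn't recognize. In patients, driver-negative plasma can carry substantial tumor signal, possibly through heterogeneity or assay failure. There you would take seriously any ichorCNA value well above a floor measured in held-out healthy and low-burden samples.

Your mixtures have no unknown tumor population. All their tumor DNA comes from one stock, in which this assay already reads half the copies as mutant. Run ddPCR with your ordinary controls and double the allele fraction. A negative result supports a tumor fraction below roughly 0.2%, with no sequencing needed.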